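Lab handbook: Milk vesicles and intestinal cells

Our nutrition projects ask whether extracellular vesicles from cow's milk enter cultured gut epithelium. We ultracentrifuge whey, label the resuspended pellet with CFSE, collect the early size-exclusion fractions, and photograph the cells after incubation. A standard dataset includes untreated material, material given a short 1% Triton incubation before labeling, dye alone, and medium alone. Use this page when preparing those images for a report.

These images arise when dye-coupled protein, in vesicles or aggregates, elutes early and reaches cells. Either form may persist after Triton, leaving brightness almost unchanged despite clean blanks.

1. Measure particles and fluorescence in treated and untreated eluates, because adding detergent does not prove removal.
2. Examine both by electron microscopy, because bilayers reveal failed lysis, whereas fluorescent particles without bilayers suggest aggregates.
3. Strengthen lysis or purify further accordingly, then recheck, because these fixes are unvalidated for milk.
4. Report "cell-associated labeled material" until resolved, because spots alone cannot identify vesicles.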